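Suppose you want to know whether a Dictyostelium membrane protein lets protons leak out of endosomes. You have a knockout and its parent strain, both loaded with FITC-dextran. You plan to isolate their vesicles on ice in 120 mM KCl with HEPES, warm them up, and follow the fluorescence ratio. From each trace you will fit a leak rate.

That 120 mM KCl is what should catch your eye. Past about 25 mm monovalent ions, these vesicles can clump and lose their acidity during preparation, leaving little decay to fit in either strain. ATP may not recharge them.

So protect the gradient from the moment of lysis. Replace the KCl with 210 mM sucrose, buffer with 20 mM HEPES taken to pH 7.3 with Tris, and add only 6 mM each of K₂SO₄ and NaCl, and 1 mM each of MgCl₂ and dithiothreitol. Experience differs among labs, so vary salt yourself, holding osmolarity steady, and watch starting pH and clumping.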